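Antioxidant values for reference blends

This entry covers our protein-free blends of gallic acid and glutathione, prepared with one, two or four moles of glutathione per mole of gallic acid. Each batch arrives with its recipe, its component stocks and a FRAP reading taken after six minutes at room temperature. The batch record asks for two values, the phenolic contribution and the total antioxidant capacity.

1. Do not enter the untreated FRAP value. Glutathione responds weakly alone, but expect twofold excess to roughly double the reading. Corrections based on simple recycling tend to fall short.
2. Measure the stocks separately at their final concentrations in the blend, and record 100 × (mixture − sum)/sum. The bias is known for few compounds and needs local checking.
3. Obtain the phenolic value by adding mercury(II) acetate, at 2.5 moles per mole of glutathione, ahead of the FRAP reagent. This removes both the thiol's signal and the interaction. More causes turbidity, while under one equivalent masks incompletely.
4. Accept that value only if the blank is unaffected and a masked standard blend lies within about 10% of gallic acid alone, which confirms successful masking.
5. Obtain the total by CUPRAC, because its responses are close to additive. To 2 mL of diluted, unmasked blend, add 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Wait 30 minutes and read at 450 nm.
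6. Send all mercury residues to hazardous waste, because they are highly toxic.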